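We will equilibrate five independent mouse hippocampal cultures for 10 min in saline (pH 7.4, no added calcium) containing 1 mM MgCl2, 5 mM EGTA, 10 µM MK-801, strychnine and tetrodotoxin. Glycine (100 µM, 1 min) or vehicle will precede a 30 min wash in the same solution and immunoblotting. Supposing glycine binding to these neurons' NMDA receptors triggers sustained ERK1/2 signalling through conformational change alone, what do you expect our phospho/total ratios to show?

The step your vehicle comparison cannot verify is whether MK-801 has actually blocked the receptors. It binds open channels, and ten minutes in tetrodotoxin without added agonist may leave many unblocked. To mislead you, though, those channels would have to carry enough current to activate ERK. Glycine alone does not open conventional NMDA receptors without glutamate, most of your magnesium remains free to block them at rest, and 5 mM EGTA with no added calcium leaves essentially no calcium to enter. Incomplete MK-801 block is therefore plausible but unlikely to matter, and strychnine covers the inhibitory glycine receptors.

A false negative could arise if the signal faded during the wash, or if about 40 minutes without calcium left the cells unable to respond. Total ERK could look normal in either case. However, you are supposing sustained signalling driven by conformation alone, so it should outlast the pulse and need no calcium entry. Calcium withdrawal may shift basal phosphorylation or loosen cells, but both groups experience it, and it would have to disable the cascade or push it to its ceiling to erase the difference. Neither seems likely over this period with magnesium present.

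Ambient glycine or D-serine could also occupy the site in vehicle cultures and narrow the contrast. Some occupancy is likely, but abolishing the response would require near saturation, which is unlikely after exchange into fresh saline. Your 100 µM pulse should saturate the remaining sites.

I expect higher phospho-ERK1/2 to total ERK1/2 ratios after glycine than after vehicle at the end of the wash, with total ERK essentially unchanged. The size of the rise cannot be predicted from these details. It would support signalling independent of calcium influx, and its loss with a glycine-site antagonist such as L-689,560 would tie it to NMDA receptors.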